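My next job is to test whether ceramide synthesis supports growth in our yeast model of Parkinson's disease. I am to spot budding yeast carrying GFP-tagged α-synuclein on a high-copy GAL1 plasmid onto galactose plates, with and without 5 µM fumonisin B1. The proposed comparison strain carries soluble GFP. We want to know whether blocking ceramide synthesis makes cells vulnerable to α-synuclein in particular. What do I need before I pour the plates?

I need a control that goes to the membrane, as α-synuclein does. On fumonisin B1, cells overexpressing GFP with just a short plasma membrane anchor grow much worse than cells with soluble GFP. So the proposed comparison could give exactly the result we hope for with a protein unrelated to Parkinson's disease. I suspect a broad trafficking defect is responsible, but I need the control whatever the cause.

First, I'll put the Ras2 tail on the C terminus of GFP in our vector. In untreated wild-type cells it should sit at the plasma membrane and allow normal growth, and I'll confirm both.

Second, I'll set up four strains carrying anchored GFP, soluble GFP, tagged α-synuclein and empty vector. Soluble GFP covers the burden of making GFP, and empty vector shows how much the drug slows growth unaided. I'll check on a blot that the three proteins are similarly abundant.

Third, I'll image treated and untreated cultures after 6 hours in galactose and count cells with inclusions. With drug, I expect them in most anchored GFP and α-synuclein cells, and I expect soluble GFP to stay diffuse. Localization gets its own conclusion.

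Fourth, I'll spot tenfold dilutions from equal starting densities on both kinds of plate and score them after 3 days at 30°C.

What if both membrane-bound proteins impair growth? My first attempt would be to match their measured abundance and calculate, for each, growth with drug divided by growth without it. Only an α-synuclein defect beyond that of anchored GFP would be possibly specific. I can't be sure this isolates anything, since the two proteins might harm cells by different routes.

If anchored GFP reaches the membrane and is unaffected while α-synuclein cells suffer, specificity is better supported. If the two suffer alike, I won't call the sensitivity specific. I'll build the anchored construct before pouring anything.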